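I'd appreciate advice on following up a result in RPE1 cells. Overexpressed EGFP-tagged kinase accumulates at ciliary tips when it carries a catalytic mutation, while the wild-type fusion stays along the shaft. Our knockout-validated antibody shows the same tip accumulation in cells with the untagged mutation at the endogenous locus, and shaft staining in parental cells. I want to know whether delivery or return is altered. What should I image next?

Go straight to transport imaging. A mutant-only pileup calls for a different tag when all the evidence comes from a fusion that might self-associate. Your untagged mutant accumulates at native expression, so the pattern does not depend on EGFP.

Add a transport marker such as IFT88 in a second color and see whether it also piles up. Make kymographs for both genotypes, comparing the frequency and speed of kinase particles in each direction and their movement with the marker. More arrivals would suggest increased delivery, while fewer departures would suggest retention or impaired retrieval.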